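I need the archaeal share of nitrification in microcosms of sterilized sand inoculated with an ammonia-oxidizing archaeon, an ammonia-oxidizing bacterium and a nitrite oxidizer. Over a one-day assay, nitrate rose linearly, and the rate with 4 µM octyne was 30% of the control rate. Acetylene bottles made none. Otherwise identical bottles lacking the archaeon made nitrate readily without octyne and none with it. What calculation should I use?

The usual first move is to assign the octyne rate to archaea and subtract it from the control rate to get the bacterial rate. That is the right calculation here.

It goes wrong when bacteria keep oxidizing ammonia under octyne, as they can in natural sediment. The rate ratio is then R = a + f(1 − a), with a the archaeal share and f the fraction of bacterial activity left. Your bottles without the archaeon measure f directly, using the same bacterium, sand and dose. They were active without octyne and stopped with it, so f is effectively zero and R equals a. The short, linear time course also suggests that growth had little effect on the rates.

Fit a nitrate slope for each bottle, average by treatment, and divide the octyne mean by the control mean. With the usual assumption that this dose spares the archaeon, report about 30% archaeal and 70% bacterial nitrification, with uncertainty propagated from the replicates. Cite the archaeon-free bottles as your validation. No growth model or further correction is needed.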